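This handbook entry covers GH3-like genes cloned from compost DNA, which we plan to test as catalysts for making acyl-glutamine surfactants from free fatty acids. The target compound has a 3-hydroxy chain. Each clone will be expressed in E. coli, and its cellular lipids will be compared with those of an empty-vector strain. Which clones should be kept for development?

These enzymes need free fatty acid, which the host may not supply. The ornithine enzyme OlsH can appear inactive in E. coli, on limited evidence, yet works in lysate. Compost homologues might do likewise.

1. Supplement clone and control lysates with fatty acid, labelled glutamine, ATP and Mg²⁺, so that nothing depends on host supply.
2. Run palmitate and the target hydroxy acid separately, because hydroxy acid gives OlsH a far weaker signal.
3. Extract and chromatograph the lipids to reveal product.

Keep any clone that makes a control-absent product with either acid.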